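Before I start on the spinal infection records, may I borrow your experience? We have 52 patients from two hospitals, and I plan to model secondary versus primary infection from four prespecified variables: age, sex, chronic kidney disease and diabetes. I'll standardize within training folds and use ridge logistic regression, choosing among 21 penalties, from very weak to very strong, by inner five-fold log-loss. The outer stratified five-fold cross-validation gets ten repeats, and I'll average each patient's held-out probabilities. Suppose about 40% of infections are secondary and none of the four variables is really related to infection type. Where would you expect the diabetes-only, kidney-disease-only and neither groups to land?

I'm picturing about 21 secondary infections among 52 patients, so each outer training set holds roughly 42 people. My first worry is that so few could produce overconfident probabilities. A subgroup of eight has a sampling error of about 17 percentage points, and an unpenalized model would chase that. But here the grid reaches very strong penalties, and log-loss punishes confident mistakes. With no real signal, the inner loop should usually choose heavy shrinkage. Large gaps would need a chance association strong enough to survive most inner splits, which is possible but not the likeliest outcome.

Next I ask what the routine steps do besides their jobs. Standardizing makes a rare diagnosis, perhaps kidney disease, less heavily penalized on its original yes-or-no scale, so that group could wander most. Stratifying holds training prevalence nearly constant, which keeps the baseline steady. Averaging ten repeats smooths out occasional weak-penalty fits, although it cannot remove a coincidence in these same 52 people. None of that should systematically separate the groups.

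The penalty could also act on the intercept in some software, pulling everyone toward 0.50. Most implementations leave it unpenalized, and I'd just confirm that setting.

I'd expect the diabetes-only, kidney-disease-only and neither groups all to land near 0.40, typically within roughly 0.35 to 0.45, with overlapping predictions and no meaningful ordering. Held-out discrimination should be around chance, possibly a little below, and the plan can go ahead as written.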